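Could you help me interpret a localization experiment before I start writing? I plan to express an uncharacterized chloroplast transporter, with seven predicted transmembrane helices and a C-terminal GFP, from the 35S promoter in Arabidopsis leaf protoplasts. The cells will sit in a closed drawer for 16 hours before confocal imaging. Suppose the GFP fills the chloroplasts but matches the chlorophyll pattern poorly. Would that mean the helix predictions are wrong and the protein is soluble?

The natural first move is to call it stromal, but that image only shows how far the protein has travelled. Overexpressed SCY1-GFP, a multi-pass thylakoid protein, looks stromal in these cells after darkness and reaches the thylakoids in light. Your transporter may or may not do likewise.

Divide one transfection between two wells, each with 1 ml of W5 solution, at the same temperature. Keep one dark, and give the other 12 hours under growth chamber lights during the donor plants' day. Treat SSU-GFP, a stromal control, identically. Include TIC20-mCherry to mark the envelope, since poor chlorophyll overlap fits either envelope or stroma. Spectrally unmix GFP from chlorophyll before comparing them.

If both wells show the same membrane, you can go on using the drawer. If both look stromal, immunoblot for cleaved GFP and fractionate before doubting the helices. If the transporter moves onto chlorophyll only in light while SSU-GFP does not, report it from the lit cells as thylakoid-associated, without claiming insertion.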